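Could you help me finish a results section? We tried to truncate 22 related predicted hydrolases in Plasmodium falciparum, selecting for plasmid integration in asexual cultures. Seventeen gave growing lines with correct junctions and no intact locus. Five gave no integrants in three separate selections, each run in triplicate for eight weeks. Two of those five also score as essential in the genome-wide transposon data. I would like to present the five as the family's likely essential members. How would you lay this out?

Report all five as "Undetermined (no integrants recovered)" until you have independent genetic evidence. Your repeats make bad luck unlikely, but any fault in a construct or difficulty at a locus was present in every dish. Here is how I would proceed.

1. Work out the background. Expect roughly one dispensable gene in six to resist this kind of disruption, or about four of your 22. All five failures could therefore be technical. The evidence for that rate is thin, so estimate your own from known dispensable targets if you can.

2. Calculate what a failure means. If essential genes always fail, P(essential | failure) = p / [p + (1 − p)f], where p is the essential fraction and f is the failure rate for dispensable genes. At f = 1/6, this is 80% for p = 0.4 but about 25% for p = 0.05. A redundant enzyme family may well sit near the lower figure.

3. Search earlier work for verified knockouts. Put the transposon scores in a separate column, since dispensable genes can be predicted essential. Be cautious with knockdown defects too, as they do not always hold up after excision.

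4. Test the remaining genes conditionally, for example by DiCre excision of the catalytic region. Confirm excision by PCR and protein loss where detectable. Follow growth against mock-treated controls for about four cycles.

5. Assign "Essential" only where verified inactivation stops proliferation. Ideally, confirm it with independent clones or a second method, such as knocksideways for proteins outside the secretory pathway.

6. Assign "Dispensable in vitro" wherever a verified mutant keeps proliferating, including your seventeen. State whether the evidence is disruption or conditional knockout, and give growth rates separately, because viable mutants can be slow.

7. Leave anything untested as undetermined, outside your essential count.

Finally, state that these labels cover asexual growth in your culture conditions. A dispensable hydrolase may matter in another stage or once its relatives are lost.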